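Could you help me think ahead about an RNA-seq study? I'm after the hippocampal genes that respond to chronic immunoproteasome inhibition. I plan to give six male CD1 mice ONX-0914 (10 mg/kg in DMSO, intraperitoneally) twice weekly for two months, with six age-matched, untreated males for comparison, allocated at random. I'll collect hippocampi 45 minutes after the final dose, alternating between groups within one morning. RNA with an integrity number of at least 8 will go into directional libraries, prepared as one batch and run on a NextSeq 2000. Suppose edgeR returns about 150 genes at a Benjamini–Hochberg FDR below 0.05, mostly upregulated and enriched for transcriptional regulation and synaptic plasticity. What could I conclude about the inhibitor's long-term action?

The obvious reading is that chronic immunoproteasome inhibition turns up a hippocampal programme of transcription and plasticity. Random allocation, alternating collection and a single library batch make it likely that most of those 150 genes really do differ between your groups.

The drug, however, is only one of the differences. The treated mice also receive about 17 rounds of restraint, needle puncture and DMSO, while the controls receive none. Repeated stress can alter hippocampal expression, and DMSO is biologically active. For this to be harmless, those effects would have to be small or involve different genes from yours, and your timing makes that unlikely. Forty-five minutes after an injection is near the peak for immediate early genes such as Fos, Egr1 and Arc, which respond to handling and arousal. That response would give you mostly upregulated genes annotated to transcriptional regulation and synaptic plasticity, even with no drug in the syringe. Any real drug effect would also mix the last dose's acute action with the preceding two months.

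Give the controls the same vehicle, volume and handling on the same schedule, and collect both groups about three days after the last dose. If you need the 45-minute point, add single-dose drug and vehicle groups.

As designed, the study would show that recently and repeatedly injected mice differ from untreated ones. You could not attribute the list to the inhibitor's long-term action.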